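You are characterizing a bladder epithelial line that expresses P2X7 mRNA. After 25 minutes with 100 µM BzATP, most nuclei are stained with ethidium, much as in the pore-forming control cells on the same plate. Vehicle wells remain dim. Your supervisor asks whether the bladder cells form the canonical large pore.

Repeat the experiment as a time course with both ethidium and the larger dye TO-PRO-3 before answering.

**1. Why is matching the control insufficient?**

Ethidium can cross membranes that keep bigger dyes out. Cells with this restricted permeability may start staining late yet reach the same final count.

**2. How should the repeat be run?**

Test each dye separately in both lines with vehicle, BzATP, and BzATP plus a selective antagonist. Confirm an antagonist-sensitive calcium rise that depends on external calcium. Take frames every few seconds for 20 minutes or more at 37°C and stable pH. Ignoring shedding cells, record how many cells exceed each dye's vehicle mean plus three standard deviations, and when they first do so.

**3. What can you then tell your supervisor?**

Antagonist-sensitive entry of both dyes supports the pore. If bladder cells admit only ethidium while controls admit both, no large pore was detectable under those conditions. That pattern has been little studied, so check for slow entry with longer or stronger stimulation. Controls that exclude TO-PRO-3 call for troubleshooting.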